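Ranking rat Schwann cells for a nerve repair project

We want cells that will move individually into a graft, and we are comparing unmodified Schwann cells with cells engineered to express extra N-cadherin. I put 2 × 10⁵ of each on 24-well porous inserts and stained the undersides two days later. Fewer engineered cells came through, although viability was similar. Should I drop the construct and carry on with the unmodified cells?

Best answer: Dropping it now could mean discarding your more motile cells. Extra N-cadherin may strengthen cell-cell adhesion, and during a long, crowded incubation, adhesive cells can gather on top of the filter and stay there. The most important change is to seed sparsely and fix early, even if the cells are slow.

1. Estimate coverage as cell number × cell footprint ÷ membrane area. For 15 µm cells on 0.33 cm², your load fills the surface before any spreading.
2. Seed about 2 × 10⁴ per insert, which gives roughly 10% coverage. Run 2 × 10⁵ in parallel.
3. Pilot both populations, since the unmodified cells cannot show you how the engineered ones clump. Start with 4, 8 and 16 hours, keeping below the doubling time.
4. Examine the top before swabbing. Take the earliest countable time at which both sparse populations are mostly single.
5. If numbers are small, count the entire underside and use more inserts before adding cells or hours.
6. Divide engineered by unmodified counts for every density and time, and compare densities at the same time. Matching ratios argue against crowding. If the ratio shifts or crosses one, report both without pooling and rank individual motility on the sparse result.
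7. Test adhesion separately. Shake single cells in a nonadhesive dish at about 80 rpm for 15 minutes, then count clusters of more than ten cells.
8. If your cells shed N-cadherin, place each population's conditioned medium beneath unmodified cells. Soluble and surface protein may have opposing effects.

The evidence for reversal is narrow, adhesion is its likely but unproven cause, and the density at which it begins is unknown. Your original ranking may hold, which step 6 will show. If you later want to measure cells advancing together as cords or sheets, sparse seeding will not suit that question.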